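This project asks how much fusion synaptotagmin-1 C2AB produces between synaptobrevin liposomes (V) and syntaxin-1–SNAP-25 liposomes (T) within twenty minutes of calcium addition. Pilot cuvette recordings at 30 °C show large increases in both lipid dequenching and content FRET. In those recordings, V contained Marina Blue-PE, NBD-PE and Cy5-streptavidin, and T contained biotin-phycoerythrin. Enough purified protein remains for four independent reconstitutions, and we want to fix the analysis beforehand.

**Primary comparison.** Each reconstitution will include the pilot arrangement and its reverse, with dyes and Cy5-streptavidin in T and biotin-phycoerythrin in V. With C2AB, the pilot arrangement can give much stronger signals than its reverse, and repeating it alone would conceal that.

**Matching.** All batches will use 1:600 protein:lipid and 4 µM content probe during loading, with 1.5 mol% of each dye where present. We will verify comparable size, protein incorporation, lipid concentration and spectra with and without detergent.

**Recording.** Both arrangements will run together, with and without calcium and C2AB, at 0.25 mM lipid per population. We will include 5 µM external streptavidin except during content detergent calibration.

**Calibration.** We will measure lipid FRET against dye density in both membranes and titrate each content probe against the other.

**Decision rule.** Twenty-minute amplitudes will be tabulated by arrangement. If their difference exceeds variation among reconstitutions, we will report probe-dependent signals and withhold any extent of fusion, including an average. We will estimate an extent only if the arrangements agree and content mixing accompanies lipid mixing.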